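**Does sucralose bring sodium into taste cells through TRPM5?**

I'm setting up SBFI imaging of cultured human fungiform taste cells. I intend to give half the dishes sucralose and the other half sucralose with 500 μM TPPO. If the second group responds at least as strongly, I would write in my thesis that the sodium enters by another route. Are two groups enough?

Add TPPO-only dishes, and test two lower doses as well, before you exclude anything. In the gastric line HGT-1, 500 μM TPPO alone gives an SBFI rise about the size of the caffeine response, and the pair gives around double. Your rule would declare TRPM5 irrelevant there, yet knocking it down takes away most of caffeine's effect. Taste cells won't necessarily do the same, but two groups can't tell you.

In a single experiment, run matched vehicle, sucralose, TPPO and TPPO with sucralose, using, say, 500, 200 and 100 μM. Image TPPO-treated dishes without SBFI too, to catch changes in background.

You're after a dose high enough to block that changes neither background nor resting signal. If you find one, ask whether the combination minus TPPO is smaller than sucralose minus vehicle. That would support a role for TRPM5.

If every dose fails, use TRPM5 siRNA with mock and non-targeting controls. Even partial silencing can be informative, so verify how much you achieve and build the thesis section on that comparison.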